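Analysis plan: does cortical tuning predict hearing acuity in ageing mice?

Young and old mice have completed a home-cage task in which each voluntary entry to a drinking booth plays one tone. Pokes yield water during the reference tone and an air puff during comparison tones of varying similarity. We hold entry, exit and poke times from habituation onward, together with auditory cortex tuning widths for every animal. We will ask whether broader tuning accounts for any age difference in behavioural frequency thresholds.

Before fitting any thresholds, we will separate out fleeting visits that are unlikely to be attempts to drink. Treating them as withheld responses raises false alarms and apparent thresholds. If one age group darts about more, activity could therefore mask or mimic a hearing difference and distort its relation to tuning.

We will inspect habituation visit durations by age and by presence of a poke. A cutoff will be fixed to enclose the brief pokeless peak while including almost no poking visits, and applied irrespective of tone or response. If no distinct peak appears, all visits will be retained.

Withholding rates will be (pokeless visits + 0.5)/(visits + 1), calculated per animal and frequency difference over matching days. Threshold will be the difference at which d′ = z(punished rate) − z(safe rate) reaches 1, with z the standard normal quantile.

Because rapid departures can be true avoidance, the regression of threshold on age and tuning will be reported with and without exclusion, alongside excluded fractions by tone and age. The size of the bias is poorly established, so we will also try adjacent cutoffs and treat any conclusion that changes as unresolved.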